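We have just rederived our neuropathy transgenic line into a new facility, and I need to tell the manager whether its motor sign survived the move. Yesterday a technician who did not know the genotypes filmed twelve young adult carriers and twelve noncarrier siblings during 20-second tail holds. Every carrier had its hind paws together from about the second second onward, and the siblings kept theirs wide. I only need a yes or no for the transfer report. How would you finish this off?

Report that the clasping phenotype is present, using yesterday's videos. Test length becomes a concern when animals suspected of mild neuropathy look normal in a quick hold, since their legs may take several minutes to come together. A negative of that kind needs a continuous six-minute recording before it is accepted. Your carriers were closed within seconds, so you already have a positive answer and no reason to put them through a longer, more stressful suspension.

Check the clip identities against the genotyping records, and make sure the posture was not simply part of a twist or an attempt to climb. Count each mouse once and tabulate how many clasped in each group. Fisher's exact test will serve if the report requires a statistic.

State the age, the blinding and the 20-second duration, and describe the siblings as showing no clasping within that time. Attach a representative still from each group. Keep the conclusion to retention of the motor sign, since posture alone does not establish the underlying nerve pathology.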